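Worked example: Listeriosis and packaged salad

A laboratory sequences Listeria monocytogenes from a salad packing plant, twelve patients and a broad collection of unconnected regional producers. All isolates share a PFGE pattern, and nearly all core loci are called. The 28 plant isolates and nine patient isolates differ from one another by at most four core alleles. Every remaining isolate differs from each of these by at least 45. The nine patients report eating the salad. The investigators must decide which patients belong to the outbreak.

Allele distances arise as descendants of a common ancestor accumulate changes in their genes. Each core locus with a different allele adds one to the distance between two isolates, whether the change is shared by a whole clade or confined to one isolate.

This causes trouble when a lineage has recently reached several producers. An outsider may then be closer to some outbreak members than they are to each other. Cutoffs and UPGMA can include it, so membership must be read from a rooted neighbor-joining tree, which allows unequal rates.

Here, however, the nearest outsider is 45 alleles away, more than ten times the widest distance within the group. Modest rate differences or a few uncalled loci will not bridge that gap. The choice of algorithm should matter little, and the usual procedure is appropriate.

1. Check the sampling. Many plant isolates and a broad set of unrelated PFGE matches are already present, so both sides of the gap are represented.

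2. Calculate distances from combined assembly-based and assembly-free calls, ignoring missing loci pairwise.

3. Apply the customary seven-allele cutoff. It groups nine patients with the plant and excludes three. Any cutoff from four to 44 would do the same.

4. Display the result in the routine UPGMA dendrogram, and check that the unconnected producers lie outside the cluster. Report both the largest internal distance and the smallest external one.

5. Obtain the routine whole-genome confirmation. Whole-genome MLST on the existing reads is sufficient, with inspection of the reads if any assignment changes.

6. Compare the grouping with interviews and distribution records. The nine salad exposures already agree with it.

Subject to that confirmation, the laboratory reports nine outbreak cases and investigates the other three illnesses separately.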